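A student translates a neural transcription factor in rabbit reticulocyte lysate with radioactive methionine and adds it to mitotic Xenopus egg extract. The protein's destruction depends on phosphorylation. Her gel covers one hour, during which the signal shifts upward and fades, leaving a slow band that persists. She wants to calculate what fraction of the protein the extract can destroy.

These data reflect two rounds of phosphorylation, first in lysate, then in extract. Suppose moderate phosphorylation triggers destruction while hyperphosphorylation protects. If a fraction h arrives already phosphorylated and escapes with probability a, above the others' probability b, the residue is b + h(a − b). To estimate b, remove h: incubate a parallel portion with bead-bound alkaline phosphatase (30 minutes, 37°C), clear the beads on a desalting spin column, and assay beside desalted, untreated substrate, summing all bands. Evidence covers only one protein, so let this comparison decide.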